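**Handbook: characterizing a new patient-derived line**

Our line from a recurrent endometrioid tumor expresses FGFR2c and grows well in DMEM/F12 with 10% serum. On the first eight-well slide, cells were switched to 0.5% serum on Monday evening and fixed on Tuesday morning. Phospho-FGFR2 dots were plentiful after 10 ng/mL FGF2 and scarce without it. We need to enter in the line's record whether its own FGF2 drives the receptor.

FGF2 production can depend on serum, so starved cells may lose their basal signal yet still answer added ligand.

1. Retest in 10% serum, with and without 300 nM infigratinib, to reveal FGFR activity during normal growth.
2. Run 16 hours in 0.5% alongside, to expose starvation's effect.
3. Stain unstimulated wells from both for FGF2, because losing ligand and dots together suggests an interrupted loop.
4. Confirm by neutralization and knockdown, since serum can also activate receptors.

Evidence is thin and other cell types give mixed results, so let step 3 decide for this line.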